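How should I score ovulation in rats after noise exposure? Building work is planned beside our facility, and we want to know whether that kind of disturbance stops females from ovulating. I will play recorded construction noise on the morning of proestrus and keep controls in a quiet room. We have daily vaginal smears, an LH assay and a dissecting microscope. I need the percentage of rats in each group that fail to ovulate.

Most people would measure LH around the expected surge, puncture the ampullae next morning, and call a rat blocked if both were negative. That can overstate failure. An animal that ovulated early may show no surge in your sampling window, and her oocytes may already have left the ampulla. You need to search the whole oviduct before recording a zero.

1. Establish when LH peaks in your colony, and sample across that window.
2. About 16 to 17 hours after the expected peak, remove both oviducts with the ovary and a little uterus attached. This interval comes from mice, so confirm that your quiet controls have cumulus-enclosed oocytes in swollen ampullae.
3. Under the microscope, in buffered saline, puncture each swollen ampulla and count the oocytes.
4. If an ampulla is flat or empty, open the full length of the oviduct with fine needles. Record both number and location, and flag damaged tissue. This step matters most.
5. Classify ampullary oocytes as approximately normal timing, and oocytes further down as probable early ovulation. Reserve "no ovulation detected by collection" for rats with two completely searched, empty oviducts. They could still have ovulated later.
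6. Score LH independently, for example calling a surge anything above the mean plus three standard deviations of proestrous morning values.
7. Cross-tabulate surge status and ovulation class, and report the percentage in each class. An estrous smear cannot resolve disagreements, because it reflects estradiol exposure even without ovulation.

The evidence for early ovulation after stress is limited and comes from mice, where it seems uncommon and uneven between cohorts. Your rats may differ, so let your own dissections supply the frequency. Position also does not prove that an early LH surge occurred. If you find oocytes far down the tube, collect earlier in another cohort to confirm the timing.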